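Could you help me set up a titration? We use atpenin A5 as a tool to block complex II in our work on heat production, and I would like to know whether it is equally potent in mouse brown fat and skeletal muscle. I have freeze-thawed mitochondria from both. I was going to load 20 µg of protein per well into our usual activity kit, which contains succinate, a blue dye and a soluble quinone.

I would replace the kit with succinate:cytochrome c reductase, run on the membranes' own quinone. Atpenin binds the quinone site, so the kit's quinone can mask its effect. Also load equal uninhibited complex II activity, because 20 µg of each preparation may contain very different amounts of enzyme, and that shifts the IC50.

Use 25 mM phosphate at pH 7.4, 0.1 mM EDTA, 1 mM cyanide and 3 µM rotenone. Leave out antimycin. Incubate with 10 mM succinate, then with atpenin from subnanomolar levels upward, keeping solvent equal. Start with 40 µM oxidized cytochrome c and read at 550 nm. Subtract a 20 mM malonate blank and fit the concentration that halves the vehicle rate.

Next, swap succinate for 20 mM glycerol-3-phosphate in both tissues. Those electrons skip complex II but still cross native quinone and complex III, so much weaker inhibition points to complex II.

I can't predict how large the kit's bias would be. To gauge the competition, add 80 µM decylubiquinone to half-inhibited and vehicle wells and see how far percent inhibition drops.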